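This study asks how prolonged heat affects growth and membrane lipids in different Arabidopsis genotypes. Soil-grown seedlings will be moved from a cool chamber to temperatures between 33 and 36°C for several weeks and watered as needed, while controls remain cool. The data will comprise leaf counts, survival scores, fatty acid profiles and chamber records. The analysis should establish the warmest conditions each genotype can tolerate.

A hot run will count toward a temperature limit only if relative humidity at plant height stayed at or above 80%. We will humidify accordingly and log readings continuously. Watering and evaporative cooling do not reliably protect plants above about 32°C, whereas humid air allows rosettes to grow even at 36°C.

Failures at ordinary humidity will therefore be classed as inconclusive and repeated in moister air at the same temperature. The cutoff has not been mapped systematically, so a wild-type pilot will check it. Every reported limit will state its humidity.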